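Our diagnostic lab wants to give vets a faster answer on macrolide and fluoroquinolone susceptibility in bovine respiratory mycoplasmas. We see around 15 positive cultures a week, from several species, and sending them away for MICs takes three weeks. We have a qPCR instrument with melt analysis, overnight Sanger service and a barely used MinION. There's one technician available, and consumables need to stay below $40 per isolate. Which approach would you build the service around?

I'd build it around PCR and overnight Sanger, which handles varied mutations across species and should take two to three days from pure culture, at roughly $25 to $35 per isolate.

1. Identify the species and choose matching primers.
2. Sequence the gyrA and parC resistance regions, plus 23S rRNA around positions 748 and 2058/2059 (E. coli numbering). Inspect double peaks, since rRNA copies can differ. For Mycoplasma bovirhinis, also sequence the divergent homolog parC′ with separate primers, since it can be mutated while parC reads wild type. Flag GyrA Ser83 changes paired with a Ser80 change in either homolog.
3. Validate against isolates with MICs, starting with about 50 M. bovis, where the evidence is strongest. The parC′ link is less certain, so check it locally too.
4. Report "resistance mutation detected" or "not detected", since absence doesn't guarantee susceptibility. Keep sending out treatment failures, unfamiliar variants and unvalidated species.

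Add melt assays later if M. bovis dominates and same-day answers matter. The MinION becomes worthwhile with larger batches or more targets.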